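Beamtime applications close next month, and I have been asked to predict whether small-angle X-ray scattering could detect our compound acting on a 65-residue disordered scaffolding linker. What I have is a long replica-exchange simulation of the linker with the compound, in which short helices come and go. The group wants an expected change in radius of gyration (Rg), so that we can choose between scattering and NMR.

Most people would quote the Rg gap between this trajectory's bound and unbound frames. Our control sample, though, will contain no compound, and unbound frames can exceed a compound-free simulation by something like 1 Å while looking converged. I might book beamtime to chase a contraction that exists only in my baseline.

So my first job is an apo simulation, with the same box, force field and ladder and a similar duration. Bound minus apo, using unscaled frames and a 6 Å heavy-atom cutoff, estimates the change on binding. All frames minus apo gives the net change at the simulated concentration. Both need blocking errors added in quadrature. The unbound offset is poorly characterised in general, so I will measure ours and rerun independently if it matters.

I also need joint distributions of Rg and helicity, with compact helical populations checked across several thresholds. If that population grows while mean Rg stays within error, I will recommend NMR chemical shifts, which report on helicity. Either way, the application will call this one force field's prediction.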